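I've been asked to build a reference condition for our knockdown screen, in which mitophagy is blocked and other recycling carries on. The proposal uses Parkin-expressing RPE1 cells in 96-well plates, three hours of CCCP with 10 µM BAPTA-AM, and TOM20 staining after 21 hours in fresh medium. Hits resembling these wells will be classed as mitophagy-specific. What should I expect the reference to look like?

I'd be defining specificity by one inhibitor at its habitual concentration, using a readout that several processes feed. If an inhibitor reaches a second process, the readout merges the two effects under one name. Aminooxyacetate comes to mind: meant to stop bacteria making hydrogen sulfide, it can increase their output, probably by inhibiting related enzymes that consume the gas.

There the second process opposes the output. Mine, general autophagy, helps remove mitochondria, so inhibiting it would strengthen the apparent block. I expect wells full of retained mitochondria, which will look like success. Yet a knockdown that merely cripples all autophagy could match them, and I'd misfile it.

BAPTA-AM is known to suppress general autophagic flux at 10 µM in these cells, so that dose can't represent a specific block. At 5 µM I should get weaker retention with no detectable loss of flux, though the evidence is slim. I'll compare 0, 2.5, 5 and 10 µM, with and without CCCP, blotting LC3-II with and without two hours of 200 nM bafilomycin A1. The reference must retain mitochondria while keeping the bafilomycin-induced rise close to vehicle.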